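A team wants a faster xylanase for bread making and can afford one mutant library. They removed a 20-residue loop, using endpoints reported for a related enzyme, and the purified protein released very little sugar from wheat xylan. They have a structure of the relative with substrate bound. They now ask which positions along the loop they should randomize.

Separate the loop's body from its edges before choosing positions. The observed loss combines the effects of removing the interior and removing any substrate-contacting hinge, so one measurement leaves two unknowns. Mark boundary contacts on the structure. An interior deletion sparing them isolates the body, an alanine substitution isolates each contact, and restoring only that contact to the original deletion tests rescue. Compare enzyme amounts giving equal sugar release. If the interior deletion and add-back are active but the substitution is impaired, the original result gives no reason to randomize the interior.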